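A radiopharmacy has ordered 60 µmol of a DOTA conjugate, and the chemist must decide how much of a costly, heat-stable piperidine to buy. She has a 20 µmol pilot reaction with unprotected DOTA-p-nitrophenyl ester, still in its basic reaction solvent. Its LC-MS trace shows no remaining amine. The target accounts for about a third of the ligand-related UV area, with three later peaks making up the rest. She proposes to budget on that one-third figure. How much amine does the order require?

A trace like this arises when coupled amine ends up in several forms. Forming the amide adds DOTA and removes water, a net gain of 386.18. The chelator retains three acids, each of which can presumably exist as a p-nitrophenyl ester, adding 121.02. The possible neutral masses are therefore

M(n) = amine + 386.18 + 121.02n, for n = 0 to 3.

Doubly charged ions fall 60.5 apart, and the added groups increase retention on C18.

Let a0, a1, a2 and a3 be the molar amounts of these forms. Immediate purification can collect only a0. The extra groups are heat-labile, however, so warming makes as much as a0 + a1 + a2 + a3 available. If a0 really were a third of that sum, budgeting on it could mean buying about three times the amine needed. UV areas cannot fix the ratio exactly, because nitrophenyl groups absorb too. The purchase should therefore rest on a properly finished pilot.

1. Match the later peaks to M(n). If none fits, omit heating and purify.
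2. Stir the pilot at 70 °C for 3 hours, before any evaporation or acidification, since losing base should slow cleavage.
3. Analyze a cooled sample for loss of adducts and growth of product. Free p-nitrophenol is no guide, as surplus reagent also yields it. Extend heating with hourly checks if needed, and stop if degradation begins.
4. Cool, evaporate and purify on C18 in water/acetonitrile with 0.1% TFA, tracking p-nitrophenol at 317 nm. Freeze-dry fractions of at least 95% purity without adducts or metal complexes.
5. Calculate Y = µmol isolated / 20, allowing for counterions and water in the solid.
6. Buy 60/Y µmol of amine, plus a margin. If Y were 0.5, that would be 120 µmol before the margin.

The adducts' origin is unsettled and their abundance may vary with reagent batch, so she should check the full-scale reaction for them as well.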